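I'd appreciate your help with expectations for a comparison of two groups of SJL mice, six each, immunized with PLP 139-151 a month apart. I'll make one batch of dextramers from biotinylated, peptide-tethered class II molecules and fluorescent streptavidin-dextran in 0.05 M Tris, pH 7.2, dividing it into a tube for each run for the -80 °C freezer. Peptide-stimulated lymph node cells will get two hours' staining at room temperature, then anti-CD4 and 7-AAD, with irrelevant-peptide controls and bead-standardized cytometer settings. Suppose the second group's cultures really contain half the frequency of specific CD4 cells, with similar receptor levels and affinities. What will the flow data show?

Dextramers hold many peptide–class II complexes on one backbone, so several weak receptor contacts combine to label a specific T cell stably. Repeated freezing and thawing could damage those complexes and weaken staining, but each of your tubes is thawed only once, and an extra month at -80 °C should make little difference.

With similar receptor levels and affinities, the second group should therefore show about half the percentage of dextramer-positive cells among live, 7-AAD-negative CD4 cells, after subtracting the irrelevant-peptide background. For illustration, 2% in the first group would become about 1%. Individual mice will scatter around those means, and the positive cells should be similarly bright in both runs.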